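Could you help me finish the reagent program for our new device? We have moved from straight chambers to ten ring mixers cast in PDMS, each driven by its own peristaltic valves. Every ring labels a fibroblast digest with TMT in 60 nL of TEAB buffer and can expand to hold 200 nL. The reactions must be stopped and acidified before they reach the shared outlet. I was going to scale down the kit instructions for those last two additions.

Replace the kit's hydroxylamine with Tris. Your rings are PDMS, where hydroxylamine followed by formic acid can darken channels and create bubbles that displace sample.

After labeling, pump in 20 nL of 200 mM Tris, pH 8, giving 50 mM. Mix for an hour, since the usual 15 minutes may barely distribute it. Then add 80 nL of 10% formic acid to reach 5%. Your TEAB can stay.

The evidence is qualitative and comes from one platform, so photograph a blank ring after each addition to confirm that it stays clear.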